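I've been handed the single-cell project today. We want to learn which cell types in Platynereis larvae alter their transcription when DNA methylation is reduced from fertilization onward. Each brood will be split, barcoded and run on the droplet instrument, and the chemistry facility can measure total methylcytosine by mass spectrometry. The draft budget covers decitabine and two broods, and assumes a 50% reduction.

I can't assume that reduction. Decitabine demethylates older Platynereis larvae but eventually kills them, and it can block cleavage in another annelid. I'll first split three broods among solvent controls, decitabine, zebularine (10–100 µM) and GSK-3484862 (5 µM, still needing validation in annelids), then send DNA for mass spectrometry. I want the lowest dose that repeatably demethylates while leaving gastrulation and body plan intact. The loss, d, might be tiny. Detecting it takes about 8(s/d)² + 2 broods, s being the standard deviation of paired differences, so the budget must wait.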